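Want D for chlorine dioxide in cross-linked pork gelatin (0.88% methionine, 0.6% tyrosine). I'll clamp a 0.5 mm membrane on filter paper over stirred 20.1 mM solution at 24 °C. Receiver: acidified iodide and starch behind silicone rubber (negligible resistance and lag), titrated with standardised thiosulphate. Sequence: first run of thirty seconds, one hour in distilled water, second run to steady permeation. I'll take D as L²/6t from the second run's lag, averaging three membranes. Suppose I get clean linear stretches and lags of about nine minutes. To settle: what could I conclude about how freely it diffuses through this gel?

The titration measures oxidant that reaches the iodide. Silicone passes chlorine dioxide while excluding ionic products such as chlorite, so the signal is specific enough. The lag, however, includes both diffusion time and any time spent oxidising the gel. L²/6t gives D only if the first run has exhausted the reactive groups.

The stated composition corresponds to about 33 mmol of tyrosine and 59 mmol of methionine per kilogram of gelatin. Assuming 10–30% protein in the swollen gel, tyrosine alone, consuming about two chlorine dioxide molecules each, gives a demand of roughly 7–20 mM, with slower methionine oxidation possibly adding more. That is comparable to the 20.1 mM supply. For a plausible D of a few times 10⁻⁶ cm²/s, a reaction front would advance only roughly 0.1–0.2 mm in thirty seconds. Most of the membrane therefore remains unreacted, and the water soak removes residual oxidant without finishing the job.

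For a fast, finite sink of concentration S and supply c, the lag grows by approximately 1 + 3S/c, here roughly two- to fourfold. The filter paper adds some delay too, but probably less. Once the sink is spent, permeation becomes linear anyway, so clean lines and three agreeing membranes would appear whether or not the lag was purely diffusive.

A 540-second lag gives an apparent D of 7.7 × 10⁻⁷ cm²/s, about a twentieth of the value in water, but this is only a lower bound. Chlorine dioxide probably diffuses several times more freely than that figure suggests. The first run should continue until permeation is steady, probably for twenty to thirty minutes, followed by washing and repeat runs until successive lags agree. That shorter, stable lag, likely a few minutes, gives D for the oxidised gel.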